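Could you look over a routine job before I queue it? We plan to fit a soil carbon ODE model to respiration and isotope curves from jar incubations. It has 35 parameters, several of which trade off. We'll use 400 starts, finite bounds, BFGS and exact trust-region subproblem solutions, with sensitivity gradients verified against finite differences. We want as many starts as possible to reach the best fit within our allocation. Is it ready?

Most people would ask about faulty gradients, but your finite-difference verification covers those.

What catches my eye is the pairing of guessed curvature with a solver that takes it entirely at its word. When a guess is poor in some directions, allowing moves in all of them can give its errors more influence.

BFGS assembles your guess from earlier steps, and it may describe the trade-offs among carbon pools badly. You could spend the allocation following it and end up with fewer good fits, or with turnover times from an inferior one.

In biochemical ODE fitting, the exact solver can return fewer successes per gradient evaluation than one restricted to the span of the gradient and Newton direction, probably owing to those errors. Other groups' results are mixed, and I can only suspect that it carries over to soil. Before queuing everything, send the same subset of starts through both solvers. Count the runs within two negative log-likelihood units of the best fit from either, then divide by each solver's total gradient evaluations. Keep both numbers in view, since early stopping can flatter the ratio. Queue the restricted version unless the exact one clearly comes out on top.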